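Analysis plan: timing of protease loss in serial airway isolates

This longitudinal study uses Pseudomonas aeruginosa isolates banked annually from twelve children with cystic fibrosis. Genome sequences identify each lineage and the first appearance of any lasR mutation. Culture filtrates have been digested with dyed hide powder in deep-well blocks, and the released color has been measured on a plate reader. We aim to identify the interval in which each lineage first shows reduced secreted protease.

The customary analysis would look for the first drop in hide signal relative to each lineage's earliest isolate. We will not use that endpoint, because hide digestion can persist after LasR loss, even in comparison with an otherwise identical parent. Loss could be dated late or missed altogether, and good reference controls on every plate would not reveal the error.

The endpoint will instead be the first isolate with low activity on both casein and elastin. Replicate filtrates, adjusted to equal harvest OD600, will be tested for skim milk clearing and Elastin-Congo Red dye release. Each readout will be converted to relative activity against serially diluted wild-type filtrate.

An analyst unaware of genotype and sampling date will place thresholds between parent and lasR mutant controls, including clinical backgrounds. Borderline and discordant samples will be rerun, with persistent discordance reported by substrate. Onset will be assigned to the interval between the first reduced isolate and the preceding intact one.

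Hide readings will describe bulk proteolysis only. Because their miss rate is not established, we will report their agreement with the endpoint for each lineage.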